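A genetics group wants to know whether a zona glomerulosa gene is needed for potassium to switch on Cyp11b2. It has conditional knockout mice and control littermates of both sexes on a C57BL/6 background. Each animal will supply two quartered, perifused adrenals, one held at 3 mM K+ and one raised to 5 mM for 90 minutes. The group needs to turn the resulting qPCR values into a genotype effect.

Because PCR doubles its product each cycle, an F-fold induction lowers Ct by log₂F. Normalizing each gland to a reference gene and subtracting control from stimulated gives ΔΔCt = −log₂F, so F = 2^(−ΔΔCt).

A deletion that abolishes induction moves ΔΔCt to zero. The genotype difference, d, therefore equals the size of the response in control littermates.

In female fragments F is about 2, making d about one cycle. In male fragments F is about 1, making d about zero even for an essential gene. An equal mixture gives half a cycle.

For 80% power, each group needs roughly 16s²/d² mice, where s is the standard deviation of ΔΔCt. Pooling thus roughly quadruples the requirement before counting its added variance, and extra males cannot rescue an absent response.

It follows that genotypes should be compared in females. Retain the customary overnight diet below 0.02% potassium, whose necessity is unproven. Since the male value rests on little evidence, pilot control littermates of each sex separately, which also supplies s.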